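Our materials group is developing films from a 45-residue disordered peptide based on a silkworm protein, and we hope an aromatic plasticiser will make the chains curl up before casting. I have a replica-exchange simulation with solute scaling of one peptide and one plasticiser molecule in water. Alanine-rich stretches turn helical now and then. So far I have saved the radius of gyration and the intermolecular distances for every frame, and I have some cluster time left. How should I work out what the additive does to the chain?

Spend the cluster time on the peptide alone, because that reference matters more than anything else here. It is tempting to use the frames where the plasticiser has drifted off, but such frames can be about 1 Å more expanded than a separate additive-free (apo) run, even after convergence checks pass. An additive that leaves the mean size alone would then appear to curl the chain. Capture of compact conformations is one proposed cause. The evidence is limited, and your offset could differ in size or direction.

1. Set up the apo run with your existing force field, box and temperature ladder, and run it for about as long. If you cannot, describe the bound–unbound difference and say that the additive's effect is unknown.

2. Use only the unscaled replicas. Mark a frame as bound if any plasticiser heavy atom is within about 6 Å of a peptide heavy atom.

3. Take ΔRg = Rg(bound) − Rg(apo). Block-average each series and use √(σ²bound + σ²apo) as the error. A value inside that error means no detectable size change. For the net effect at your simulated concentration, compare the whole trajectory with apo.

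4. Report Rg(unbound) − Rg(apo) too. If it is similar to the gap between unbound and bound frames, that gap does not demonstrate curling. Independent repeats will show whether the mismatch persists.

5. Score helicity in each frame as Sα = Σ(1 − x⁸)/(1 − x¹²), summing over six-residue windows, where x is the window's RMSD from an ideal helix divided by 0.8 Å. Draw F = −RT ln P(Rg, Sα) for apo and bound frames.

6. Put an Sα cutoff just above the main apo minimum and an Rg cutoff around the compact basin. Compare the compact helical fraction between ensembles, with errors, then shift both cutoffs and repeat.

That fraction can rise while average size stays the same, so check it before dismissing the plasticiser. Treat any shift as a force-field prediction until you have measured it.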